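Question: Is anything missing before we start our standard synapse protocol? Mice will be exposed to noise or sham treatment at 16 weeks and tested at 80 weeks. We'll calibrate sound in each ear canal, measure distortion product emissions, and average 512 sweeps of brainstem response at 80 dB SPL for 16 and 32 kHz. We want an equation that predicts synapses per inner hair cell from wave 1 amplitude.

Best answer: People will ask about temporary threshold shifts, but those will be long gone more than a year after exposure.

What catches my eye is that you sample only the loud end of a response curve. Working there protects against differences in sensitivity, but the protection can cost more information than it saves. Only prediction error tells you whether the trade is worthwhile.

In your mice, you would be trading accuracy about synapses for protection against outer hair cell effects. Why accuracy suffers is uncertain, though recruitment of distant cochlear regions may contribute. Expect roughly half a synapse of unnecessary error, which might persuade you that you need envelope following responses instead.

Change the level before starting. With the broad loss that follows noise and aging, amplitude at 60 dB SPL predicts counts better than amplitude at 80, even when hair cell function differs among ears. Error is around two synapses, comparable to the best envelope following response. The evidence covers just one strain, so record 70 and 80 too if you can, evaluating each separately, since growth slopes don't help. Try 60 in your most impaired ears first, and if 512 sweeps leave wave 1 unclear, collect more before turning up the sound.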